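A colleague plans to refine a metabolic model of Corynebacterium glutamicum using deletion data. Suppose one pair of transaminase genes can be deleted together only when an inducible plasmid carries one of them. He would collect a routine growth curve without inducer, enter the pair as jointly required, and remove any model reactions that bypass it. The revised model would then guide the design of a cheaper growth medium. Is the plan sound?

Most people would start with that same depletion curve. However, residual enzyme makes continued growth ambiguous, leaving the model entry to rest on a failed construction. If the null is viable, he could erase real pathways and design the medium around the error.

Such failures can mislead. In Vibrio cholerae O395, the hnox nosP double deletion is recovered only with a plasmid, yet is close to wild type in growth after curing. Whether his Corynebacterium strain behaves similarly is an open question that takes little work to answer.

I recommend subculturing it for several days without antibiotic or inducer, beside the parent with the same vector, and testing roughly 100 colonies of each for plasmid loss. He should sequence before and after, and check stray mutations by both complementation and single deletion. Cured clones should be compared with wild type and each single mutant in the modeled medium, free of drug and inducer.

Depletion with enzyme measurements is the fallback if only the parent cures, or cured clones are very sick or need suppressors. He should attempt curing before editing the model.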